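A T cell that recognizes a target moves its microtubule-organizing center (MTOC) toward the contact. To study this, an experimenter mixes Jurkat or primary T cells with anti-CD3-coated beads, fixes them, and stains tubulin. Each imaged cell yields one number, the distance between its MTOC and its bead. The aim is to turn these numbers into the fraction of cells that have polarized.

The standard analysis counts short distances and compares them with chance for a bead touching the cell's exterior. Its flaw is that the bead may be inside, since Jurkat cells can engulf these beads efficiently.

Let f be the fraction of scored cells whose bead is internal. Then:

P(near) = (1 − f) × P(near | outside) + f × P(near | inside).

Only P(near | outside) describes a surface synapse. Now place an MTOC randomly in a 10–12 µm cell, ignoring the nucleus. It falls within 2 µm of an external 4.5 µm bead's surface roughly 3–5% of the time. A bead just inside the membrane has much more cytoplasm around it, giving 20–40%. Taking midpoints:

P(near by chance) ≈ 0.04 + 0.26f.

Uptake alone can therefore multiply the score. Replication preserves f, and non-activating beads may have a smaller f, so neither controls for it. Nor is this formula a correction: the geometry is rough, the actual bias is unmeasured, and engulfing cells may also truly polarize. Discarding those cells, when they are common, leaves a selected population.

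For Jurkat cells, the solution is to make f zero with a flat surface:

1. Treat chambered glass with anti-mouse IgG (25 µg/ml, one hour, 37°C).
2. Bind mouse anti-CD3 to the cells (1 µg/ml, 20 minutes, on ice).
3. Plate them (15 minutes, 37°C) and fix in warm 4% paraformaldehyde.
4. Apply phalloidin and rabbit anti-tubulin, avoiding anti-mouse detection.
5. Section random fields optically every 0.2 µm, scoring all cells and at least 70 per condition.
6. Require a centered MTOC at the coated surface in both xz and yz.
7. Derive any cutoff from a non-activating adhesive surface, and report MTOC height over cell height to allow for flattening.

Primary cells can engulf beads too, so measure f in z-stacks with a membrane marker. If it is small, score confirmed external beads only. Otherwise, use glass for them as well.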